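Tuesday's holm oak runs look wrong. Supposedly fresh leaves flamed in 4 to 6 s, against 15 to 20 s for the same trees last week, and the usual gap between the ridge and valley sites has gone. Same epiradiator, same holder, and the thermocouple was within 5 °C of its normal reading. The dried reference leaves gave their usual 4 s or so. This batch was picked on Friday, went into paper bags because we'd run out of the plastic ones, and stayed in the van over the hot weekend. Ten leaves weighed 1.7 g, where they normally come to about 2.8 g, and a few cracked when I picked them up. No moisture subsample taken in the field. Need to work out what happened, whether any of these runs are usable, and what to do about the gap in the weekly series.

The leaves almost certainly dried out in the van. Paper lets water escape, and they were about 40% lighter than usual, which is roughly all the water a fresh holm oak leaf holds. They also cracked and lit like your dried references, whose normal times clear the apparatus. The site gap probably vanished because it depends mainly on moisture.

1. Confirm it if any leaves remain. Weigh them, dry at your usual temperature to constant mass, and reweigh. Losing only a small fraction, against the usual 40% or so, settles it.
2. Exclude all of Tuesday's runs from the fresh series. Keep them labelled as accidentally dried, since they hint that the sites differ little once dry. Don't correct the times or rehydrate the leaves, as neither recovers their field condition.
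3. Resample the same trees now if you can, at the usual time of day, and record the true date. Otherwise leave that week missing and give the reason. A model using actual dates will cope with one gap, so there is no need to interpolate.
4. Next time, use sealed bags or screw-top jars in a cool box and test within 24 hours. Weigh a moisture subsample on collection day, and reweigh a marked set of ten leaves before burning to catch any storage loss.

A spare box of freezer bags in the van is cheap insurance.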